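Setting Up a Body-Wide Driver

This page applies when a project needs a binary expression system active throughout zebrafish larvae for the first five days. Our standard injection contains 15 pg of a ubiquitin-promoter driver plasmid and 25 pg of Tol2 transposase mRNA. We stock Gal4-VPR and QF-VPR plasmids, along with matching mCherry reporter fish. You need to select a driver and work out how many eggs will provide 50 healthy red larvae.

Most newcomers reach for Gal4 because it is familiar, then inject more eggs when larvae die. With our standard mix, expect Gal4-VPR to kill nearly all of them each time.

1. Start with QF-VPR, which most embryos tolerate. The activation domain is identical, but its DNA-binding domain is far less harmful than Gal4's.
2. Test 1, 3, 7.5 and 15 pg on about 100 embryos each, drawn from three clutches, because thresholds need local measurement.
3. Keep transposase in the mix, because plasmid alone conceals the toxicity.
4. Inject transposase by itself and with a frameshifted driver. Health in both groups pins any damage on the driver protein.
5. Record deaths, deformities and mCherry through day five, because the two drivers activate reporters similarly at first.
6. Divide 50 by the healthy red fraction and add spares. If that fraction approaches zero, change the construct, since the few survivors probably express poorly.
7. Where Gal4 is essential, try inducible or tissue-specific expression, or far less plasmid. No ubiquitous dose is known to be safe. Apply the same change to any comparison group.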